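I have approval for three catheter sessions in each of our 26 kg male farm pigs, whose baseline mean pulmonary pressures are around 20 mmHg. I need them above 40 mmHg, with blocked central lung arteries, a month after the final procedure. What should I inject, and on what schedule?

The usual first choices are clot, which dissolves, and beads, which lodge too distally. Use long silk alone, because it stays in the large arteries. Each session, flush in 15–30 sterile size 0 strands measuring 15 cm, individually, with saline. Embolize left, right, then left, a week apart, preserving the right cranial branch. End successive sessions above mean pressures of 40, 45 and 50 mmHg, or immediately for declining output, systemic mean below 60 mmHg or total occlusion. Expect roughly 50 mmHg four weeks later, and some losses. Evidence is limited, so verify your first animals angiographically.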